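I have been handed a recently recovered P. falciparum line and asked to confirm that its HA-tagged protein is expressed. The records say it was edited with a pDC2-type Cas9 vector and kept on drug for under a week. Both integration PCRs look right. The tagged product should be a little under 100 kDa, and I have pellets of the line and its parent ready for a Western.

The vector is what catches my eye, because pDC2 plasmids often put 3xHA on Cas9 itself. I'll read the map first. Cas9 can linger after such short selection, giving an anti-HA band around 168 kDa and sometimes another around 95 kDa, just where I hope to see my protein. The parent would be blank whichever protein made that band, and the PCRs only tell me about DNA.

So I need a third, stage-matched pellet from parasites whose only HA protein is the same Cas9. Someone's edit at another locus might do, provided it actually shows the 168 kDa band. I'll run the gel long and image the membrane uncut.

I'll believe a band that is missing from both controls. One shared with the Cas9 lane is probably nuclease. Anti-Cas9 and a plasmid PCR would help, though that antibody could miss a fragment. If I can't separate the bands, I'll need an antibody against the protein itself or a verified Cas9-free clone.

The smaller band is only presumed to be a breakdown product, and I don't know how often Cas9 persists, so I must test this line.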